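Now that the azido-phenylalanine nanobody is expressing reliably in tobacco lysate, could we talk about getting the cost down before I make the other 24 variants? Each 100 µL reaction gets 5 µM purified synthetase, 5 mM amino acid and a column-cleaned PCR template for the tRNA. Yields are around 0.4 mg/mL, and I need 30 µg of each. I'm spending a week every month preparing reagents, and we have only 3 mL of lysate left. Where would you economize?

I would cut the synthetase first, make every reagent in one batch, and keep the reactions at 100 µL. Each gives about 40 µg, so you already need 75% recovery if 0.4 mg/mL is the crude yield. The 24 variants will take 2.4 mL, leaving just 600 µL for tests and repeats, assuming you count lysate as the full reaction volume.

- Try the synthetase at 0, 0.5, 1 and 2 µM against your current 5 µM. Include zero because tobacco BY-2 lysate can incorporate AzF using the E. coli tyrosyl suppressor tRNA without added enzyme, probably through a host synthetase. If the yield holds, confirm incorporation by click labeling and intact mass before dropping the enzyme. Even at 5 µM, the whole set needs only about 0.6 mg of a roughly 50 kDa enzyme, so one prep should cover it. Flash-freeze single-use aliquots in 10% glycerol and store them at −80 °C to end the monthly preparation.
- Make one pooled batch of tRNA template. Unpurified PCR product may work at 5 to 10% of the reaction volume, so compare it with cleaned product at equal DNA input. If it inhibits, clean the whole pool at once.
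- Leave the AzF alone unless it is scarce. All 24 reactions use only about 2.5 mg. Although 1 to 2 mM is often enough with added enzyme, the saving is tiny.

Spend about 150 µL on duplicate 10 µL tests, including your current recipe and a final check of the combined changes. Use the nanobody itself, seal against evaporation, and compare only within that format because aeration changes with volume. Choose the lowest enzyme concentration that preserves yield, since you have little margin. Coexpressing the synthetase could eliminate purification in a longer campaign, but it competes for translation, can cut yield severely and would cost lysate to optimize.

Then take three or four variants through purification before committing the rest, keeping the remaining 450 µL for poor expressers. If recovery is below 75%, see whether your assay can use less protein or whether you can label on the capture beads to save a cleanup. If you need a firm 30 µg purified, arrange more lysate now.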